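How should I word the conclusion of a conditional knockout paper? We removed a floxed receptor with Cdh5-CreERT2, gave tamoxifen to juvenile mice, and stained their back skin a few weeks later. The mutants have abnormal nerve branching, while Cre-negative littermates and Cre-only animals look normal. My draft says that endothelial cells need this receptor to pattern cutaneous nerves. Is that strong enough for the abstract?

**Best answer:** Write that the receptor is required in Cdh5-expressing cells, including endothelium and perineurium, and that your experiment does not distinguish their contributions.

The perineurial cells wrapping skin nerve bundles express enough Cdh5 (VE-cadherin) to recombine with this driver, and losing a receptor there can alter branching. Both your controls keep the receptor in both populations, so neither locates the effect.

To narrow the claim, first stain reporter skin for CD31 and neurofilament after your usual induction. In single confocal planes, look for labeled, CD31-negative sleeves around thick bundles. Next, sort on the reporter and test receptor expression and loss in cells that have Krt19 and Slc2a1 but lack Pecam1. If the non-endothelial populations never express it, or retain it, the concern recedes.

Otherwise, you need a separating driver. Krt19-CreERT reaches perineurium and spares skin vessels. Compare labeled nerves with those of reporter-bearing controls at the same hair cycle stage, and check follicles, which also recombine. A matching defect supports perineurial involvement, although sparse deletion makes a negative inconclusive. Your original sentence requires an endothelial driver verified to spare perineurium.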